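Dear student,

A total can belong mostly to something you never meant to measure. When researchers attach dye to virus-like particles, a minority of contaminating membrane vesicles can capture nearly all of it. The tube glows, although the intended particles are barely labelled. It takes separate measurements, such as dyeing vesicles alone, to apportion the signal. That brings me to your project.

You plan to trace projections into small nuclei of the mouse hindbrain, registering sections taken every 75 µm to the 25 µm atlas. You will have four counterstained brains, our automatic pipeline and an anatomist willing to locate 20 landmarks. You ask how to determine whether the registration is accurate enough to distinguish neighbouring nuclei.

You could measure how far her registered marks fall from their atlas positions, but that distance is your glowing tube, and her errors are the vesicles. They can be several times the pipeline's, persuading you to merge nuclei unnecessarily. Marking twice leaves her consistent slips invisible.

Real brains won't let you measure her alone, so manufacture one. Slice the atlas obliquely at your spacing, rotate, shift and warp the slices, and keep the transforms from her. Have her mark it and the pipeline register it as usual. Score both against the truth, remembering that real tissue will be harder for the pipeline, and report annotator, algorithm and combined errors separately beside the combined error from your four brains.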